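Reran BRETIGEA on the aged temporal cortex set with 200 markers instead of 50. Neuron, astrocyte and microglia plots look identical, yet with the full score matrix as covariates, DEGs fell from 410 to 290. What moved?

Most likely the oligodendrocyte progenitor (OPC) score. BRETIGEA also returns oligodendrocyte, OPC and endothelial scores by default, and the full matrix puts all six in your model. Its OPC markers barely correlate with each other in aged cortex, so that score depends on which ones you use. I'd suspect endothelial next.

Correlate each score between runs, then swap the 200-marker columns into the old model one at a time.

- If one swap reproduces the drop, check that score against your phenotype, RIN and the other scores. Larger standard errors point to collinearity with the phenotype, while smaller fold changes mean it is absorbing the effect. A sign flip alone changes nothing.
- If all six barely move, look for a threshold effect. Lost genes sliding from FDR 0.04 to 0.07, with nearly identical t-statistics, mean little has changed.
- If the old scores no longer give 410, something else changed, so compare sample order, filtering and normalisation.

Expect to drop OPC and adjust for the other five. To confirm, calculate each type's median pairwise marker correlation: roughly, 0.1 argues for exclusion and 0.4 or more is usable. Nested lists exaggerate stability, so also correlate scores across 100 random draws of 50 of the top 500 markers (25 of 250 for OPC).

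With the retained types, I'd keep 50 markers as the primary analysis and report 200 as a sensitivity check, with most confidence in genes that survive both. If the endothelial score proves unstable, also show a fit without it, or check it against a single-nucleus reference method such as Bisque. Don't choose by DEG count, since the extra 120 could reflect composition.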